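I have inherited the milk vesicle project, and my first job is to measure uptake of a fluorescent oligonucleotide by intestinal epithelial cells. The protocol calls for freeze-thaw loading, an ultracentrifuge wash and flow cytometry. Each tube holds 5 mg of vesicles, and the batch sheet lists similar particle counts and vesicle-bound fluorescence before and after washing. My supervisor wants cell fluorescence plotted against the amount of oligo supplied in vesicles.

A loaded prep of only about 15 µg can lose practically all its vesicle-associated signal in one ultracentrifuge run, probably because little of it is recovered. If I had that little and no recovery data, I would leave the free oligo in and subtract a control of equal concentration.

Here I have milligrams, and the batch sheet shows that both particles and cargo come through the wash. That answers the recovery question, so I will follow the protocol as written. I need purified material anyway to put a loaded dose on the horizontal axis.

I will load, pellet, wash and resuspend the vesicles, then measure an aliquot against fluorescent oligo standards under matching conditions. The dose per well is that measured concentration multiplied by the volume I add. I will apply a dilution series for 4 hours, rinse the cells and plot their fluorescence after subtracting the untreated value. An oligo-only sample taken through the wash will show any carryover. I will describe the result as cell-associated oligo, since this readout cannot establish arrival in the cytosol.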